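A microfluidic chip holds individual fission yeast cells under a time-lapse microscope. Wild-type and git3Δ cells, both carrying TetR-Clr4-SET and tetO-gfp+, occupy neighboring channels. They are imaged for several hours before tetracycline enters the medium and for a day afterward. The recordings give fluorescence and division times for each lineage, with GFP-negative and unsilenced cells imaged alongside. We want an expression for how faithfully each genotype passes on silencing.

Begin by comparing full intensity distributions in the frames before tetracycline, fixing the dark threshold at the GFP-negative 99th percentile. The algebra shows why.

Let w(s) be the fraction of cells that start dark with chromatin state s, and let m(s,n) be their probability of remaining dark after n divisions. Neglecting new silencing,

F(0) = Σ w(s), and F(n) = Σ w(s)m(s,n).

Therefore,

F(n)/F(0) = Σ [w(s)/F(0)]m(s,n).

The ratio is an average of persistence weighted by starting states. Division removes the total dark fraction but leaves the mixture, so genotypes with identical m can give different ratios. Tracking individual lineages does not reveal s.

Expect different mixtures here. Unlike epe1Δ, git3Δ weakens this reporter's initial silencing, although it lowers Epe1 and increases native boundary spreading. Evidence is sparse, so measure the shift in your own frames.

With matching baselines, compare the ratios by divisions and hours. With a shifted baseline, report an initial silencing defect and leave inheritance unresolved. A distinct dark subset can be sorted beforehand, checked by H3K9 methylation ChIP, and imaged with and without tetracycline, supporting conclusions about that subset alone.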